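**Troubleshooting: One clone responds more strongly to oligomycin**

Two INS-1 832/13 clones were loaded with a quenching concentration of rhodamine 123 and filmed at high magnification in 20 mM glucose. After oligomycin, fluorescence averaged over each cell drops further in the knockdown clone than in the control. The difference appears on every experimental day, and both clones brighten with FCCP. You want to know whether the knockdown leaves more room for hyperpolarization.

Mitochondria emit at least ten times as much light as the cytosol in these recordings, so slight mitochondrial dimming looks like a large loss of cytosolic dye. Oligomycin can cause that dimming with no rise in potential. The resulting drop repeats reliably, survives normalization, and coexists with a normal FCCP response.

**Check:** Apply a spatial high-pass filter to isolate mitochondria, then take a maximum projection across time. Outline nuclear areas that stay clear of them. Measure those areas in the unfiltered movie, subtract background, and divide by baseline. Make sure FCCP raises this signal, which tracks cytosolic dye. Plot it beside the filtered mitochondrial and whole-cell signals.

**Interpretation:** A nuclear fall supports hyperpolarization. A flat nucleus with falls in the other two traces gives no such support. If you cannot resolve nuclei, draw no conclusion about oligomycin.

**Before ranking clones:** Differences in mitochondrial content or starting potential affect even nuclear amplitudes. Confirm any remaining difference with a calibrated, nonquenching TMRM assay.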